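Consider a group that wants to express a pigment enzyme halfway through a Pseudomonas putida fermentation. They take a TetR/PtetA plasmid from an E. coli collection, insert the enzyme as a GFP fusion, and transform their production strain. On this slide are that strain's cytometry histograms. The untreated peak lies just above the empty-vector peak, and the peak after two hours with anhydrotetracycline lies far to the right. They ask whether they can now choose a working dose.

You may remember that a Tet cassette from E. coli can be almost fully on in uninduced P. putida, even at low copy number. Outcomes differ between labs and between cassettes sharing a name, which is why you check the actual plasmid in the actual strain. Failure would appear as two bright, overlapping peaks. Now look at the untreated cells. They are nearly as dark as empty vector, so this construct is repressed in this host. The group should titrate as usual and use the lowest dose that gives enough enzyme.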